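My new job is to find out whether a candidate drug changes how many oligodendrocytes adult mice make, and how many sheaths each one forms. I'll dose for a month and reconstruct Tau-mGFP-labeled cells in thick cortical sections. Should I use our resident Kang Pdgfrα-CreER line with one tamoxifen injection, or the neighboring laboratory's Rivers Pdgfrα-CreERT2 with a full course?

These look like two routes to partial labeling, but that assumes both crosses mark the same cell types. Each driver and reporter pairing has its own pattern, and weaker induction needn't narrow it.

Kang's specificity for oligodendrocyte progenitors (OPCs) holds with Rosa26-YFP. With Tau-mGFP, the little evidence available shows GFP across the CNS at days 7 and 30, even after one injection. Perhaps neurons recombine, but that is untested. Either way, I couldn't assign sheaths to cells, and the drug comparison would be lost.

So I'll ask for Rivers and check at both time points that cells stand apart. It labels some OPCs along with their descendants, so I'll co-stain for PDGFRα. Our Kang mice, without Tau-mGFP, can provide confirmation of any change in production. From day 7 they'll drink 0.2 mg/mL EdU for about 24 days, and I'll count EdU-positive, CC1-positive cells.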